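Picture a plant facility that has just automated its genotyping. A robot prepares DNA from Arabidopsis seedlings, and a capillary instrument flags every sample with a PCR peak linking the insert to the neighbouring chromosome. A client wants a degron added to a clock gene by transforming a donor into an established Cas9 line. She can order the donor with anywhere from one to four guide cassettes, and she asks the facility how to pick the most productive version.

A quick count of flagged samples could tell her that all four versions work equally well, and she might then take four cassettes to be safe. She could be choosing the worst one. That peak establishes only one junction. When a single guide already targets efficiently, adding cassettes, whether repeats or new guides, may produce no more cutting and can lower precise insertions severalfold, while the peaks keep coming. Perhaps Cas9 is saturated, or perhaps complexes get in each other's way. We don't know.

So what should you tell her? Have her try the guides one at a time and measure indels in roughly twenty transformants apiece. She should use her own Cas9 line, because a star performer in an all-in-one vector can disappoint there. Then she orders the best guide, once.

Next, give her report two columns. One holds junction positives. The other holds plants in which primers outside both arms amplify the correct full-length allele. She makes her decisions from the second column.

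If that column shows a few percent, she keeps the construct. If targeting is poor, or she had no way to test guides, extra cassettes become worth trying, say three identical ones or four different ones. Reusing the U6 promoter seems fine. Her second-best guide also deserves a trial alone, and the original construct goes into every comparison.

How many seedlings should the robot process? Divide three by the precise rate. If she expects four percent, seventy-five transformants give about a ninety-five percent chance of at least one success.

Last, ask whether any extra cassettes really increased indels and precise yield. Use Fisher's exact test on the precise counts, or test for a trend with cassette number. Make that comparison yourselves, because few loci support this advice and laboratories have had differing results. Stronger Cas9 expression, another species or a knockout could change the answer.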